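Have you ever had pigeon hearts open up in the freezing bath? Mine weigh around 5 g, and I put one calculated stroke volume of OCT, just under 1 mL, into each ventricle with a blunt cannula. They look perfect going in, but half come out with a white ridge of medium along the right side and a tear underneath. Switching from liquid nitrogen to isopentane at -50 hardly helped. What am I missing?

Your hearts are most likely bursting because they hold too much OCT. One full stroke volume can tear the thin right wall even when the heart looks perfect going in, probably because the outside hardens first, then the core expands as it freezes. The white ridge is the escaped medium.

Use half the calculated stroke volume instead, about 0.47 mL per ventricle for a 5 g heart. You only need to outline the cavities, and the right one should still be a crescent. Leave the atria and vessels open and remove the cannula. Keep the isopentane, but lower the heart in slowly, apex first, so the base remains an outlet for as long as possible.

The other candidate is a cannula scrape that opens during freezing, so keep the tip just past the valve. Tears that consistently start where the tip reached would point to that. Ordinary cold cracking fits poorly, since it leaves empty cracks and should have improved in the warmer bath.

Half is a rule of thumb, so check it by freezing one spare heart at that volume and another unfilled. If only the filled one tears, reduce the fraction, then use the same fraction throughout. If tearing persists, switch to transverse slices about 5 mm thick, embedded flat with OCT in the open cavities, where it can expand freely. Leave the torn hearts out of any right wall measurements.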